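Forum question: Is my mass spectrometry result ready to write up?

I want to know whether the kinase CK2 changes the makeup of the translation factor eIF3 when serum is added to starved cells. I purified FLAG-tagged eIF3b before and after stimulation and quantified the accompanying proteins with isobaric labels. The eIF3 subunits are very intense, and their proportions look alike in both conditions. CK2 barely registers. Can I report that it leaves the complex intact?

Best answer: Purifying a tagged subunit is the standard design, but it averages over all eIF3, and probably very little of that carries CK2. The bulk loss is about f × d, where f is the kinase-bound fraction and d is the share of those complexes losing a subunit. If one in a hundred is bound and half of those change, you are chasing 0.5%.

Purify CK2 instead, using an antibody against the total protein. Start with milligrams of lysate per condition, confirm that binding survives your detergent, and include IgG controls and inputs. In each eluate, divide the other subunits' intensities by that of the subunit CK2 contacts, then divide that subunit's intensity by CK2's. If a subunit ratio falls while recovery per kinase holds steady, the bound complexes differ in composition. If all subunits fall together, CK2 is just holding less eIF3.

This approach rests mainly on one laboratory's Akt blots, so check any shift with a CK2 inhibitor. It misses fleeting contacts, and preferential binding to incomplete complexes can mimic remodeling.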